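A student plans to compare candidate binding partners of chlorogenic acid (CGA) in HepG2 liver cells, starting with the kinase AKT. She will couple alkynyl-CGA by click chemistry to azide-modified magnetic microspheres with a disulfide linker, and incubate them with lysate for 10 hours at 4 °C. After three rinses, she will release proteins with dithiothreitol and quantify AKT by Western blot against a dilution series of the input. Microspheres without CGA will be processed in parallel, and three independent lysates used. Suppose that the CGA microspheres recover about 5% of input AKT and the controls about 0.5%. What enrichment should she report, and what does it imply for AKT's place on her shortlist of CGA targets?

Let's start with the amounts. A milligram of lysate might contain roughly 1 to 10 pmol of AKT, while a milligram of beads typically carries nanomoles of ligand. We are unlikely to run out of sites, and 5% against 0.5% gives a tenfold ratio, provided both bands fall within the dilution series.

Could the linker disappear during ten hours? Cellular glutathione diluted into lysate might be roughly 0.1 mM. With an exchange constant of roughly 0.1 per molar per second in the cold, we would lose about a third of the linkers. That leaves ample ligand, and would tend to lower recovery. Millimolar DTT would strip the beads, so we keep it out of the lysis buffer.

Next, we ask whether the probe represents CGA. The alkyne and linker could hide a binding surface, but that mainly causes missed targets. To explain this result, they would have to create most of the AKT binding themselves. The control beads already cover the matrix and most of the linker, so that is less likely. CGA's catechol could also oxidise and trap proteins covalently, although cold and lysate thiols limit this. Neither possibility justifies discarding the hit.

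She should report about tenfold enrichment, with 5% recovery, or 4.5% of input above background, and keep AKT on the shortlist as a supported candidate. Recovery also depends on losses during rinsing and on associated proteins, so it does not establish direct binding or rank affinities. We would next compete with free, unmodified CGA and test purified AKT.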